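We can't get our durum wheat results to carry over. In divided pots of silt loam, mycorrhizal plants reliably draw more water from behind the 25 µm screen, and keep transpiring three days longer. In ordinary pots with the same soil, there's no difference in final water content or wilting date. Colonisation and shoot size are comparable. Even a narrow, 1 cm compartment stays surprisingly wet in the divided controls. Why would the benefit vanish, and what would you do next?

Most likely the screen creates the benefit. Drying loam can lose contact with mesh, probably by shrinking away, and hyphae appear to bridge that break, restoring flow that undivided soil allows anyway. Silt loam should readily conduct water over 1 cm, so your wet controls point to the screen. In ordinary pots, roots reach that water anyway.

First dry unplanted, fungus-free cores from the top, with and without screen, logging weight and matric potential on both sides. Use these to predict compartment moisture from each pot's root-side moisture. If controls match the screen prediction and mycorrhizal compartments the no-screen one, bridging is explanation enough. Only further drying suggests more.

I would then cross inoculation with plain screen, screen filled with silt paste, and no screen, keeping soil volume equal and using at least six pots each. Weigh daily and measure potential on both sides, first checking in the cores that the paste maintains flow. If it lets controls catch up, the advantage depends on the barrier.

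Small, densely rooted pots could also hide a real benefit, so follow up with larger containers or sandier soil before claiming or dismissing field relevance.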